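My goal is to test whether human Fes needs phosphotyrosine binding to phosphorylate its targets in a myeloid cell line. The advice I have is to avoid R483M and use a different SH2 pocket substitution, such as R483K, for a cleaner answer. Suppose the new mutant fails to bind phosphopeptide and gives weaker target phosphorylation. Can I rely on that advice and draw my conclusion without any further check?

No. A different substitution is a sensible first try, but it isn't proven cleaner. R483M alters NMR signals where the Fes SH2 domain contacts and activates the kinase, even in the isolated domain with nothing bound. R483K might share that behaviour.

Map ligand-free HSQC differences between wild-type and R483K domains onto the contact. Above all, assay equal amounts of both purified kinases, equally phosphorylated on the activation loop, using a short unprimed peptide and no SH2 ligand. Take R483K into your cells if it keeps pace there, and otherwise choose another substitution.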